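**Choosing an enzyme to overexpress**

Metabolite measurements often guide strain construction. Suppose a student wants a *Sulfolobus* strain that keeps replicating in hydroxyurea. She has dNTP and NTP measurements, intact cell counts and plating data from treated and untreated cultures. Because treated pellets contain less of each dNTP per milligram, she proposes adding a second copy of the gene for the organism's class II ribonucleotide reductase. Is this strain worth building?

First recalculate the pools, because dead, emptied cells add pellet weight and imitate a shortage. Divide each dNTP by summed NTPs only if those track intact cell number. Otherwise, use amounts per intact cell, since rising NTPs also imitate shortage.

When replication slows and the reductase is spared, expect a surplus. Relative to NTPs, dATP, dGTP and dTTP may double or triple, although dCTP may halve. That pattern would give little reason to add more reductase. Findings vary among laboratories, so she should examine all four corrected pools before cloning.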